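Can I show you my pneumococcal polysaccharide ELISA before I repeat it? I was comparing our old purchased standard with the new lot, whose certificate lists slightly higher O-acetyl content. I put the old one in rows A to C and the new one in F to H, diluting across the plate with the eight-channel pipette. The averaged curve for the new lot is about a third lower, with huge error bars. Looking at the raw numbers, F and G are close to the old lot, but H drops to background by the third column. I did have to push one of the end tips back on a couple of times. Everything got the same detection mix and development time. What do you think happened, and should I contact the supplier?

The loose tip is the likeliest culprit, and I wouldn't contact the supplier yet. Rows F and G agree with the old lot, and averaging two normal rows with one near background gives a curve about a third lower with huge error bars, just as you saw.

Row H uses an end channel. A poorly sealed tip transfers too little, and the error compounds at every dilution, while one missed transfer empties the rest of the series. A real lot difference, including O-acetylation, should affect all three rows.

Look at H1 first. If it matches F1 and G1, the starting material was fine and the loss happened during dilution. If it's also low, that channel probably underdelivered during loading too. Then replot F and G alone against A to C, recording why you excluded H. That gives you a provisional comparison today.

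For the repeat, I'd do the following:

1. Seat fresh tips that fit the pipette, draw up dyed water, and hold it for 20 seconds. All eight levels should match without dripping. If the end channel leaks with fresh tips, check its cone and seal, and borrow another pipette until it's fixed.

2. Make the dilutions in tubes or a separate low-binding plate, with enough volume for all replicates. Ideally, prepare two independent series per lot, so one bad transfer can't masquerade as a lot difference.

3. Alternate old and new lots across rows B to G, so neither is tied to an edge or one end of the pipette.

4. Check the liquid levels at each transfer. If a tip loosens, replace it and remake that series.

5. Plot each row before averaging, then compare slopes, plateaus and midpoints.

If the curves are parallel and relative potency falls within your usual acceptance limits, go ahead with the new lot. Contact the supplier only if a consistent difference remains with tight replicates, and send both lot numbers and the raw curves.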